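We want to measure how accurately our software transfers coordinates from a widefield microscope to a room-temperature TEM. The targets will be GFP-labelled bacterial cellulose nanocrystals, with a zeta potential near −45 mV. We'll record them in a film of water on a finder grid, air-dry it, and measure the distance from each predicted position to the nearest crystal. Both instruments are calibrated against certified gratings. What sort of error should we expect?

Most people would first question the two magnification scales, but your gratings take care of that. The weaker assumption is that the targets stand still while the liquid around them disappears. Evaporation sets up flows, and the final menisci tug on anything unanchored. Any distance measured across that step combines the error of the instrument with the travel of the object.

Your crystals are such objects. A potential of −45 mV keeps them apart in suspension, yet they still tend to aggregate on drying. Expect offsets that vary in size and direction, with several predicted positions sometimes pointing to one clump. I can't give a distance, but good software will probably look poor, and the nearest crystal may not even be the one you recorded. Fiducial beads fixed to the support could test the software separately, but they won't correct these offsets, because the crystals move independently of them. Nor is it much help to record a dry grid, as GFP then fades badly.

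For targets that keep their places, deposit the crystals in 1% gelatin. They stay separated and bright in it and remain visible in TEM. Mix a 0.002 mg/mL suspension with the same mass of 2% gelatin, hold at 45 °C for 15 minutes, and bring it to room temperature. Let 5 µL settle on the grid for 2 minutes, blot, and record coordinates promptly. Dry the grid and avoid any rewetting. Pair the targets by the pattern of their neighbours instead of taking whichever is closest. Any small residual movement in gelatin has not been quantified, so report your figure as the error of the whole procedure, including specimen preparation.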